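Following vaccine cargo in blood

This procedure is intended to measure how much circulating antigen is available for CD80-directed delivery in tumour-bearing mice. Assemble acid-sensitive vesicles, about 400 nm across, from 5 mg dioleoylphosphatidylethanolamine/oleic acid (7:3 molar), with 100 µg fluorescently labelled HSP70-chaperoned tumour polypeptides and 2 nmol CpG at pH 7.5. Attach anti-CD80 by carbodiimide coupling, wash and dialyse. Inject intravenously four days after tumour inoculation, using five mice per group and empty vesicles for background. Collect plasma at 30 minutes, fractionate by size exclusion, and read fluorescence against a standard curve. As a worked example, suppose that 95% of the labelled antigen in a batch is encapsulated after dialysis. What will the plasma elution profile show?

I can carry the 95% figure over to blood only if the membrane survives plasma, as conventional phosphatidylcholine and cholesterol liposomes largely do. Dioleoylphosphatidylethanolamine, however, prefers an inverted hexagonal phase. Here it forms a bilayer only because ionised oleic acid stabilises it.

Would physiological salt undo that? Divalent cations can encourage aggregation, but I doubt that salt at pH 7.4 is the main threat. Albumin worries me much more, because it rapidly extracts fatty acids from membranes. The whole batch contains roughly 2.5 µmol of oleate, and a mouse has roughly 0.5 µmol of plasma albumin with several binding sites per molecule. That is enough to strip much of the stabiliser from an injected portion. These large vesicles have no cholesterol or PEG-lipid to compensate, so I expect collapse and leakage within minutes.

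At 30 minutes, I would therefore expect most recovered fluorescence in the later, soluble fractions, as HSP70 complexes and dissociated peptides, with only a small vesicle peak at the void volume. Liver and spleen uptake will also reduce total recovery. Released antigen has lost its link to anti-CD80, so total fluorescence would overstate deliverable cargo. I would first compare plasma and buffer incubations at 37 °C on Sepharose CL-4B, then replace oleic acid with cholesteryl hemisuccinate if leakage is confirmed.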